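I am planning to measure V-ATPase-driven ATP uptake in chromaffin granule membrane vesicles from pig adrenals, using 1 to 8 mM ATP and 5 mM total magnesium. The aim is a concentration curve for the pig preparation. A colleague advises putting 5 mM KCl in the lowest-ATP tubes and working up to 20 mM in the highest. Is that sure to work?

For bovine vesicles at pH 7.0 and your magnesium level, yes. Their chloride optimum rises with ATP over that range, so a single KCl concentration distorts the curve by leaving some points off peak. Those numbers are not established for pig, and other assay conditions can put the peak near 50 mM, so locate yours first.

At both 1 and 8 mM ATP, run triplicates with 0, 2, 5, 10, 20, 50 and 100 mM chloride. Balance salt with potassium gluconate, up to 0.1 M, and subtract matched blanks containing 1 µM concanamycin B. Give each 0.5 ml assay 0.5 mM creatine phosphate and 10 units of creatine kinase. Keep out phosphoenolpyruvate, sulfate and phosphate, all inhibitors of bovine uptake.

Separated peaks reveal a shift, though not its cause. If either curve shows hardly any uptake, it settles nothing, so get the assay working and repeat. If one chloride level is near the top of both curves, use it throughout. Otherwise, find and use the best level for each ATP concentration.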